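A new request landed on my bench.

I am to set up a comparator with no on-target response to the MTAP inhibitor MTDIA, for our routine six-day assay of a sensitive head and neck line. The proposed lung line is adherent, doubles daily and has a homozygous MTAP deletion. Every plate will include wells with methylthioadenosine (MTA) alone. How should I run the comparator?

MTA itself might slow growth, but the MTA-only wells account for that.

More interesting is that I'd be calling something unresponsive on a faster case's schedule, which can hide a response still developing. Prostate lines can look inert at six days and prove sensitive to nanomolar doses at twelve, possibly because they first raise their MTAP levels.

For that to happen, there has to be a target whose inhibition eventually tells. These lung cells have no MTAP gene, so they have no enzyme to inhibit or upregulate, however long I wait. I'll plate them beside the sensitive line, use the same doses, MTA and feeding schedule, and read both on day 6 relative to their own MTA-only wells.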